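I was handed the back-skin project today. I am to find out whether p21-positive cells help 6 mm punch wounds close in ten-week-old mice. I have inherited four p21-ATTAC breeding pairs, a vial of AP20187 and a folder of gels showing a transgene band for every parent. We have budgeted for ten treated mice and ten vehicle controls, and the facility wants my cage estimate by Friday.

Those bands cannot tell me whether a parent has one copy or two. I need to know, because a single 2 mg/kg dose may do little in heterozygotes, probably for lack of caspase. I could mistake failed killing for dispensable cells.

So I will run genomic qPCR against a reference gene, calibrate to a known heterozygote, and look for 2^(−ΔΔCt) near two. Getting twenty homozygotes takes about eighty pups from heterozygous pairs, forty if one parent is homozygous, or twenty if both are. The cage estimate has to wait for that plate. I also need wild types for a drug control.

Should I let the cells build up before injecting? No, because the mRNA is already stored, and protein can appear in 90 minutes. I will dose just before punching and judge closure on days 1–3, relative to starting area.

The copy-number evidence is slim and other labs' findings are mixed, so I want my own check. I will add animals for p21 protein staining at 24 hours, scoring dermis apart from epidermis.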